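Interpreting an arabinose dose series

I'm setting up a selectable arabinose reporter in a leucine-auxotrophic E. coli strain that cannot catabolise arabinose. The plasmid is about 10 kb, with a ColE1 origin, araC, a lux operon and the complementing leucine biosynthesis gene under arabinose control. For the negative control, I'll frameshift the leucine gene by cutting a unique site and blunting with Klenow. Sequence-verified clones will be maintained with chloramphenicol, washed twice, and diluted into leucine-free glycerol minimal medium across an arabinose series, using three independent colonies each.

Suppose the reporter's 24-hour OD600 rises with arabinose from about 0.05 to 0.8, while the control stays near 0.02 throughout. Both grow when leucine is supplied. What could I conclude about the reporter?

For this result to mislead, something other than induced complementation would have to support growth in the reporter alone. Leucine carryover, leucine contamination of the arabinose and chromosomal reversion would affect the frameshift control too, and its flat 0.02 argues against them. Arabinose cannot serve as food, and growth with leucine shows that the control is viable.

One route invisible to that control is selection of reporter mutants that express the leucine gene constitutively, since these would not rescue a frameshifted copy. However, such mutants would also grow without arabinose. To produce the result, they would have to take over in dose order across three independent colonies while sparing the uninduced cultures. That is very unlikely, and the small excess at zero arabinose, 0.05 against 0.02, fits slight promoter leakage.

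A second possibility is that intermediate doses induce only some cells, because arabinose promotes its own uptake. This is plausible with native transport, and it would affect what the curve says about individual cells. It would not change the finding that growth requires both arabinose and an intact leucine gene.

The reporter therefore works as a selectable system: arabinose drives dose-dependent complementation of the auxotrophy, with low background and roughly a sixteenfold range in 24-hour density. The curve describes population growth under these conditions, so that range is not a fold change in transcription, and lux performance would be read separately from luminescence.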